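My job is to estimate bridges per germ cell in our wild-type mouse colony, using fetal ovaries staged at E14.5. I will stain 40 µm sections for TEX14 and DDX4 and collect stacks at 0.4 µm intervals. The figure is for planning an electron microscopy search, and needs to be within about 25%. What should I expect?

I would be letting one recognition event stand for a whole class of objects. That fails when much of the class lacks the necessary feature, as when an enzyme leaves galactose-capped zebrafish sugar chains uncut and their galactose goes unrecorded.

For bridges, the risk comes from youth. At E12.5, TEX14 has reached only about half of them, so I would need RacGAP for counting and would keep TEX14 as a maturity score.

These ovaries are wild-type E14.5, though, when about 90% of bridges carry it. A shortfall of a tenth is well within my tolerance. I expect a little under one bridge for every two germ cells. I will go ahead with TEX14, count rings and side-on bars between germ cells, and divide by the germ cells in the same volume.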